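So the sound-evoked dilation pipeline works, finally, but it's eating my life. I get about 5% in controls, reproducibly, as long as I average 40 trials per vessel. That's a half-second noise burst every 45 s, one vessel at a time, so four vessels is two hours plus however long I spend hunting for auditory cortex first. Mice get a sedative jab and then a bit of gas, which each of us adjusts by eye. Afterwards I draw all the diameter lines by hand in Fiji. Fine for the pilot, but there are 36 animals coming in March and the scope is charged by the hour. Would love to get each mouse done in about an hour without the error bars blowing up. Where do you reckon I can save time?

First check what's in the jab. If it's chlorprothixene, it can suppress sound-evoked arteriole dilation even while wide-field calcium responses look normal. Results vary between labs, so compare a few mice with and without it. Bigger responses need fewer trials, as do cleaner measurements. I'd aim for 20 trials at 30 s intervals, which is 40 minutes for four vessels, leaving 20 for setup.

- Standardise the anaesthesia. With your vet's agreement, try about 1% isoflurane alone, which tends to preserve dilation but delay it. Above roughly 1.5%, responses can shrink. Fix the gas level and the delay to imaging, and dose any sedative you keep by weight. Hold temperature at 37°C and adjust only by an agreed rule based on breathing and reflexes.
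- Automate the diameters. Register each movie, average the intensity profile along several microns of vessel, and fit the full width at half maximum in every frame. Check it against your hand measurements.
- Subsample the pilot to 10, 15 and 20 trials and recalculate the group error bars. If differences between mice dominate, the extra trials buy very little.
- Shorten the interval. If traces under your final anaesthetic regimen are back at baseline by 15 s, use 20 to 30 s with jitter and check for habituation.
- Try 2 to 3 s of pulsed, amplitude-modulated noise, which should give a larger dilation, though it's unlikely to overcome chlorprothixene suppression. Keep the original burst if the brief response is your question or you must pool with the pilot, which also requires unchanged anaesthesia.
- Find auditory cortex off the paid scope, using intrinsic imaging with an LED and camera. Save a surface vessel photograph to navigate by.
- Capture two or more vessels per field where you can. A few frames per second is enough, provided you keep roughly ten pixels or more across each lumen.

Before March, run the old and new protocols in three or four mice on separate days, then freeze the settings. If 20 trials proves too noisy, two fields of two vessels with 40 trials at 30 s also takes 40 minutes. Failing that, drop to three vessels, because the number of mice matters most for your statistics.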